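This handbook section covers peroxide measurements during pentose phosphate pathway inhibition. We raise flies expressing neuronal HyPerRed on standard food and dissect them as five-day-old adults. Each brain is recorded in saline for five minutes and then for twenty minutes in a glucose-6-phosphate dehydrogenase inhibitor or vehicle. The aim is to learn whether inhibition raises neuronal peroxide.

Redox sensors can go dark when antioxidant metabolism has been impaired for days or weeks. Here, metabolism is intact until the drug enters the bath, and exposure lasts twenty minutes. The ordinary comparison with baseline is therefore appropriate.

1. Assign brains randomly to inhibitor or vehicle, and alternate treatments through the session. This spreads differences in dissection quality across both groups.

2. Keep illumination low and acquisition settings constant, so that bleaching is slight and similar throughout.

3. Draw the same anatomical region in each brain and subtract background, which would otherwise shrink the fractional response.

4. Average the saline period to obtain F0, and calculate (F − F0)/F0 for each frame. This removes differences in starting expression.

5. Include the usual pH control, because HyPerRed also responds to pH.

6. Compare the mean response over the last five minutes between treatments. Count each brain as one replicate, since its cells share a preparation.

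Read a rise above vehicle, at stable pH, as increased peroxide.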